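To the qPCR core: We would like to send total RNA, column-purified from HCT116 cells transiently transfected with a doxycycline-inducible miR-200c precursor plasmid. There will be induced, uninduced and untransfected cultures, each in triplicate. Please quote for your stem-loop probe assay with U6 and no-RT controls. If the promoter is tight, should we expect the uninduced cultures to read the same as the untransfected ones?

They may well read higher. Your design switches off production while leaving the blueprint in place. Wherever an assay can read the blueprint too, "off" retains a signal, and dropping a reaction step won't expose it if both readings rely on that step.

Your uninduced cells will contain plasmid, some of which will come through the column. A tight promoter could thus appear leaky, and the raised baseline would shrink your fold induction. You might discard a good construct.

DNA encoding a precursor can be detected by stem-loop assays, including probe-based ones, to an extent that varies by assay. The signal largely depends on reverse transcription, probably because DNA is copied as well, so our no-RT wells could be clean regardless.

We propose treating every sample with DNase I, at 4 units per 5 µg for one hour at 37°C, followed by 10 minutes at 75°C. Please send 10 µg of the uninduced RNA so that we can run mock-treated aliquots alongside. Signal lost on digestion would point to DNA. We will digest pure plasmid too, to confirm removal before you attribute any remaining excess to leakiness.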